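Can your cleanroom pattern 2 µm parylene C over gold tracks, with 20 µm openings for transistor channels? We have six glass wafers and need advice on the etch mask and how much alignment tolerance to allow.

I'm an AI and have no cleanroom, but this is a routine job for a facility with parylene coating, a mask aligner and oxygen reactive ion etching. I'd use a thick photoresist mask and allow 5 µm alignment tolerance per side.

- Clean the wafers and apply A-174 silane before coating, so the parylene stays attached to the glass in electrolyte.
- Use 5 to 7 µm of positive resist, such as AZ 10XT, because it etches about as fast as parylene. Skip hot hard bakes, which round the edges.
- Start around 100 to 150 W, 50 to 100 mTorr and 50 sccm oxygen. Measure the rate on a test piece and add 20% overetch, with cooling pauses.
- Expect openings to grow by 1 to 2 µm per side. Extend the gold at least 5 µm beneath the parylene, and check that both contacts remain exposed at worst misalignment. Contact aligners typically manage 1 to 2 µm.

A 50 to 100 nm aluminium mask is better if you need tighter dimensions, though it adds steps. If you plan to pattern the channel by peeling a second parylene layer, thicken the resist to survive both.

Take one wafer through first, and remember to open the contact pads. Tell the facility about the gold upfront, as some etchers exclude it.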